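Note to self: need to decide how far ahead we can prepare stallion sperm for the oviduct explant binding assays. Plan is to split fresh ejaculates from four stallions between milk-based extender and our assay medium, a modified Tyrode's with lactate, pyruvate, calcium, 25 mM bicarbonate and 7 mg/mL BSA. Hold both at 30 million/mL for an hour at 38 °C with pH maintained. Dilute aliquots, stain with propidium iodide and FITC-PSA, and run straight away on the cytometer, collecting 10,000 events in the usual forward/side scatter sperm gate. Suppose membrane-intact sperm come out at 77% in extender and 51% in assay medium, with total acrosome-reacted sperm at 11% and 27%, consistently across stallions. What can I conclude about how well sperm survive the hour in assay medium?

Those percentages describe events inside the sperm gate, so they represent the whole tube only if live and dead cells reach that gate equally well in both media.

Real damage is plausible, since bicarbonate, calcium and albumin destabilize membranes while milk protects them. Still, losing a third of the live cells in an hour would be fairly fast with energy substrates present and pH controlled. Immediate reading leaves little time for staining damage. Milk particles could inflate the unstained count, but would have to supply about half the gated events to explain the gap.

The same medium also encourages stallion sperm to stick head to head, which milk proteins tend to prevent. At 30 million per mL, neighbors are about 30 micrometers apart and swim up to roughly 100 micrometers a second. Each motile head could meet others several times a minute, so even inefficient sticking could gather much of the population within the hour. Mainly live cells would join these clusters, which can survive dilution and then fall outside the gate or count as one event. Dead cells would mostly remain single.

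Take 100 sperm, with 77 intact and 23 dead. If 53 intact cells cluster and none dies, the gate sees 24 intact among 47, which is your 51%. If the 11 reacted cells stay single, they now make up 23%, close to your 27%. One selective loss could therefore produce nearly all of both changes. Agreement across stallions would not expose it, because the bias follows the medium, and stopping at 10,000 events hides how many cells are missing.

You cannot yet conclude that survival is worse in assay medium. I am sure these numbers leave that open, and I think agglutination probably explains much of the gap. Repeat the hour's hold before setting a preparation limit, with two checks. Add counting beads to aliquots at the start and end, since death should raise the absolute number of dead sperm, whereas clustering should remove live singles without a matching rise. Also examine a gently handled, propidium-stained wet mount for clusters of dye-excluding heads.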